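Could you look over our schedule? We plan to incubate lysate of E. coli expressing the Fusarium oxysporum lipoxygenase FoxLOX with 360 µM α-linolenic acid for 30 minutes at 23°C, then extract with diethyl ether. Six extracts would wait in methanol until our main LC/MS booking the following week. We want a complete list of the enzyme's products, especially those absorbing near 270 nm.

Get some instrument time on extraction day, before you commit those samples to methanol. After handling in that solvent, these extracts contain equal amounts of two isomers of 9-methoxy-16-hydroxy-10,12,14-octadecatrienoic acid. Both are conjugated trienes, so your schedule could put two probable solvent artifacts on the product list.

1. Divide one fresh ether extract into three portions, leaving the products as free acids.
2. Analyze the first immediately by negative-mode LC/MS, with no methanol in either the workup or the eluent.
3. Hold the second in methanol and the third in dry acetonitrile, at the same temperature.
4. Examine both after a few minutes and after several days, looking for two matching peaks at the calculated m/z of 323.

Keep the early sampling, because it is unsettled whether the pair needs long storage.

If the pair develops only in methanol, keep all six extracts out of it, and remove it from the workup too if minutes are enough. Dry acetonitrile at −80°C is a storage option to try, but your first move should be to reschedule the incubations for the day of the booking.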